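A tracer keeps signalling whether or not it is still with the thing being traced. When cells tagged with radioactive metal are injected and followed by PET scanning, those that die release their metal, which circulates and lodges in the skeleton. The scan faithfully locates the metal, and so exaggerates how many cells reached bone.

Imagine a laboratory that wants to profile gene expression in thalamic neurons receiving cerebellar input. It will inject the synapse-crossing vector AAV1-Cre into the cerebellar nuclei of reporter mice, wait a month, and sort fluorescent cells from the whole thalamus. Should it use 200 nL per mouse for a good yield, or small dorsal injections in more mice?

The sorter, like the scanner, cannot tell how its signal got there. Vector that leaves the injection site is the equivalent of freed metal, and thalamic cells marked through another pathway are the glowing bone. They could be announced as a new class of cerebellar recipient. PET researchers can give a drug to clear loose metal, but Cre's mark is permanent, so the remedy here is prevention and screening.

The small dorsal injections are better. AAV1-Cre can infect the nearby parabrachial nucleus even when the site looks clean, probably by seeping along the cerebellum's main output tract, and apparently more so at larger volumes. Parabrachial neurons then label the amygdala and the thalamic nucleus reuniens. Fix each hindbrain, reject mice with substantial parabrachial infection before pooling, and keep reuniens separate until its cerebellar input is independently confirmed.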